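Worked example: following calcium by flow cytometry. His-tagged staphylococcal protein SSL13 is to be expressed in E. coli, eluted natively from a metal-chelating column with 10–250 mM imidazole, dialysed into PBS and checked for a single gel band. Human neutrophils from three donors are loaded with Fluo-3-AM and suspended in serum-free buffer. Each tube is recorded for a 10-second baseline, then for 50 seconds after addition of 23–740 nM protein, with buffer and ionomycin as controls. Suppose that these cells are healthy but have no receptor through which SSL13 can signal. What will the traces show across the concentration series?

With no receptor for SSL13, we need something else in the tube to raise calcium within 50 seconds, so let's consider what travels with the protein. Lipopolysaccharide is likely to be there, since it survives dialysis and doesn't show on an ordinary protein stain. But it signals through TLR4, which primes neutrophils over many minutes and does not normally give the immediate calcium spike of a chemoattractant. Without serum, we also lack the binding protein that delivers it efficiently. It could matter in a longer activation assay, but is very unlikely to move these traces.

Bacterial formyl peptides deserve more thought, because they do trigger calcium within seconds at nanomolar concentrations. However, they are small and have no His tag, so column washing removes most of them and dialysis removes more. We would need an active amount to survive both steps and then dilution into the cells. That is possible with a poorly washed preparation, but it isn't what we would predict.

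Then we have imidazole, a weak base that can shift intracellular pH at millimolar concentrations. Even starting from 250 mM, two ordinary hundredfold dialysis exchanges would leave roughly 25 μM, before further dilution in the tube. What we add is therefore essentially protein in PBS, and the buffer control shows us any disturbance from addition and mixing.

We should see essentially flat traces at every concentration from 23 to 740 nM, overlapping the buffer control in all three donors. There may be a brief blip on addition, and resting fluorescence may vary between donors with dye loading, but there should be no transient that grows with dose. Ionomycin should give a prompt, large rise, confirming that the cells are loaded and that we could have detected a response.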